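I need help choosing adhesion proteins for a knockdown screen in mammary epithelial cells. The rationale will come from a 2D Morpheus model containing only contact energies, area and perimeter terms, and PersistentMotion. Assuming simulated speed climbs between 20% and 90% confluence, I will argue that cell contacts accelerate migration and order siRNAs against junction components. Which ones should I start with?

Hold the order until you have tested that rationale. Your kind of model gives faster cells at higher density, but gives slower ones once each cell is forced to stay connected. Switch on ConnectivityConstraint, leave every other value alone, check that single cells remain motile, and redo every confluence level. If the acceleration persists, keep it and explore which contact terms affect it before picking targets. If it goes away, record it as dependent on the connectivity setting, and base the screen on density measurements in your real cells.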